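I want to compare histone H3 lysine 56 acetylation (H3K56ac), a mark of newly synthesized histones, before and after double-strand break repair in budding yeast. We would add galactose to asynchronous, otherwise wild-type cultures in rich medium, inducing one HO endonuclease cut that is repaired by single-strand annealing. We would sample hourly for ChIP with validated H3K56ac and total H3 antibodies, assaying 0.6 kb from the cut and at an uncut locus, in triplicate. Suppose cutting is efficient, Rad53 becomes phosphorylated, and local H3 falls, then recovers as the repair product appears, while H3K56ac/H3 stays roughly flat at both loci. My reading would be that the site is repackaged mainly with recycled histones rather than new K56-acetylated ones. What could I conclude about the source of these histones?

Let's see what your reading needs. The recovering H3 has to represent repackaging, and new histones have to look different from recycled ones when you sample them. Validated antibodies and normalizing to H3 take care of specificity and occupancy, but neither establishes that difference.

New yeast H3 does arrive acetylated on K56. But the mark only means "new" because Hst3 and Hst4 remove it after S phase, and the damage checkpoint suppresses that removal, notably by depleting Hst3. Your Rad53 phosphorylation says the checkpoint is on. So cells that replicate and then arrest can keep K56ac throughout their chromatin, and a recycled histone can carry it too.

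Does the uncut locus rescue things? Its flat ratio argues against a large global rise, but doesn't tell us what fraction is acetylated. Your asynchronous starting culture already includes heavily marked S-phase cells. If that background is high, new histones would add little contrast. If it's low, substantial replacement should give a rise, provided the mark lasts. But the checkpoint switches off after repair, so deacetylation could resume just as nucleosomes return, and hourly samples could miss the pulse. Either way, new deposition could look flat.

Then there's the amplicon. Single-strand annealing deletes the DNA between the repeats. If your 0.6 kb site lies there, the late input-normalized signal would come from the few uncut or unrepaired molecules, and wouldn't describe the product at all.

So you could conclude that H3 occupancy recovers without detectable K56ac enrichment, provided the amplicon is retained in the product, which I'd check on the map. The histones' source would remain undetermined. To settle it, I'd use an H3 epitope-tag switch, triggered just before cutting, and ChIP the old and new tags at both loci.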